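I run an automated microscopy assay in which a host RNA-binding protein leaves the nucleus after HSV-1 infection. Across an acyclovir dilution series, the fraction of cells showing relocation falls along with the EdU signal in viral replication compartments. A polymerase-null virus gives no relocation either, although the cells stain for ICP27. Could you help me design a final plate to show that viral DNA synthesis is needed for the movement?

Viral RNA output falls when genome templates become scarce, so your dilution series lowers DNA synthesis and viral expression together. The null virus does likewise, and ICP27 staining cannot show that overall expression is preserved.

Give the new wells to an established ICP4 mutant, which fails to replicate yet accumulates abundant immediate-early RNA. Run it beside mock, wild type, acyclovir, and the null at matched input and time.

Prepare sister wells for genome qPCR and sequencing. Put spike-ins into equal quantities of total RNA before removing rRNA, and check that rRNA levels hold steady. Divide viral reads by spike-in reads and multiply by one million. This avoids the distortion that differing host shutoff causes in library totals.

If the protein moves with the ICP4 mutant, verify that genomes did not amplify and confirm relocation by fractionation. DNA synthesis is then not strictly needed, however smooth the drug curve looks, though RNA amount remains an unproven explanation. If the protein stays nuclear, dependence is plausible, but remains confounded unless a nonreplicating condition reaches the viral RNA level of wells showing relocation.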